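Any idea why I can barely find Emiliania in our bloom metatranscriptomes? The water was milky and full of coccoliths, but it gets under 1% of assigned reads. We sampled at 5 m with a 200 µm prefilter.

Most likely you caught a declining bloom. Milkiness comes largely from shed coccoliths, which linger after the cells die. Your prefilter passes Emiliania easily.

- Count intact cells by polarised light microscopy or flow cytometry. Few cells among many loose coccoliths supports decline, especially with abundant EhV reads. Next time, sample earlier, at the bloom edge and at the chlorophyll maximum.
- Reads may be labelled Gephyrocapsa huxleyi, or assigned only to Noelaerhabdaceae or haptophytes. Check those names first, as it takes minutes, then map directly to CCMP1516 and other strains' transcriptomes.
- Larger, RNA-rich dinoflagellates and zooplankton may swamp these small cells. If they dominate, add a 20 µm prefilter next time.

Even 0.5% of 50 million reads is 250,000, enough to examine highly expressed genes, normalised within Emiliania.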